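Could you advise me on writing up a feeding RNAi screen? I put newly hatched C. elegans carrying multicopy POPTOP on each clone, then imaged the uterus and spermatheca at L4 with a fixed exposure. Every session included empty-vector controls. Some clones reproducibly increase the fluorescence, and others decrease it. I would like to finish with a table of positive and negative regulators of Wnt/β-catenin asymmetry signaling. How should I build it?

Label the columns "raises reporter" and "lowers reporter," and assign pathway roles only after examining POP-1 localization and cell fate. Gonadal POPTOP can climb when nuclear POP-1 builds up, so even loss of the activator LIT-1 doubles or triples it.

Findings differ between laboratories, so see whether a temperature-sensitive lit-1 mutant, shifted for the final day, brightens for you. Include sys-1 RNAi as the dim control, and set cutoffs from the spread of background-corrected empty-vector values.

Next, pair each bright hit with a pop-1 or sys-1 fragment in a single vector, which should abolish the increase.

Spend most of your effort imaging gonadal GFP::POP-1 and LIT-1::GFP and scoring seam cells. Feed the mothers this time, weakening RNAi for essential genes, because starting at hatching can miss seam defects. Normal animals have 16 cells per side and a posterior/anterior nuclear POP-1 ratio near 0.75 in seam sisters.

Excess nuclear POP-1, fewer cells and a ratio approaching 1 point to a possible positive regulator, however bright the knockdown. Leave unsupported hits unassigned.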